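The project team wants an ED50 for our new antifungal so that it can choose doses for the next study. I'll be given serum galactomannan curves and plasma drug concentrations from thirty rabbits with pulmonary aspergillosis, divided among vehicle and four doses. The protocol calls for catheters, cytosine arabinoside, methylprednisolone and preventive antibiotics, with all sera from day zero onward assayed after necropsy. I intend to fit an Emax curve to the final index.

My ED50 depends on every index being able to reflect treatment. In this model, some rabbits start above 3 before inoculation and stay level throughout, probably as false positives. The experience behind this is informal, but the loss can approach a third of the responses. With six per group, two such rabbits could make a good dose look poor.

If there's still time, I'll request tests on arrival and after preparation, both read before inoculation. Nobody knows where the signal comes from, so an arrival test alone might miss it.

Otherwise, I'll open the day-zero results first, checking that they come from pre-inoculation draws. Rabbits above 3 will leave the galactomannan analysis, while their concentrations stay in the pharmacokinetic model. Subtracting the baseline is tempting, but it would turn a flat line into apparent complete suppression. I'll tabulate exclusions by dose, using only pre-inoculation values to decide them.

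I'll fit the curve only if the retained vehicle controls rise and each dose still has enough rabbits.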